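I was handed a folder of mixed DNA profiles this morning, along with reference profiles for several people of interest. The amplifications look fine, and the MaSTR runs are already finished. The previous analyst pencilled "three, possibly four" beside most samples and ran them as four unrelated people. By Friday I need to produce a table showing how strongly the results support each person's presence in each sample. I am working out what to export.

These profiles arise when several people's alleles overlap, so four could easily be one too many. In that case, I should expect the Simple ("sub-source") LR to exceed 1 for non-contributors, probably because it lets them switch components between loci. I need the Overall LR, despite its "sub-sub-source" tag. It multiplies across loci within each position, then averages over positions, generally leaving non-contributors below or around 1. I'll confirm our version's definitions and rerun with three. The evidence is slim, so I'll also test non-donors against an overcounted known mixture.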